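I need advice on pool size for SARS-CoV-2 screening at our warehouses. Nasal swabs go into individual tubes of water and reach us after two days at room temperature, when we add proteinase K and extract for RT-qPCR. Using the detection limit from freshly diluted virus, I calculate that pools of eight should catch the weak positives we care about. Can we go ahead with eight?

That calculation could overstate detection, because it allows for pooling's three-cycle penalty but ignores two days with nasal RNases.

Protect the RNA first by supplying 1 mL of nuclease-free water premixed with 0.4 mg/mL proteinase K, which survives roughly two weeks on a shelf. Process by day three, giving closed tubes 30 minutes each at 37°C and 75°C before pooling, and validate that inactivation.

Stability is not firmly established, so choose the size using weak positives containing nasal fluid, held under your shipping conditions. Accept eight only if those remain reliably detectable and paired patient swabs agree.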